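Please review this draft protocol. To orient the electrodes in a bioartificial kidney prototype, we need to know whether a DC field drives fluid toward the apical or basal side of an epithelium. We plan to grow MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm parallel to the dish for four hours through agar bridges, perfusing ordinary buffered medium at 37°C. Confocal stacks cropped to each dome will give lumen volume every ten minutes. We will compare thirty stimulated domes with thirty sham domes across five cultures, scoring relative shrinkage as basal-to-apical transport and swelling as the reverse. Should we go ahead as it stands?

A dome forms when cells pump fluid from the apical medium into the space beneath them. Its lumen is therefore basal, and the proposed scoring has the right sign, provided that volume changes reflect transport across the cells. Agar bridges keep electrode products away, while perfusion should limit heating and pH drift. Thirty domes per arm across five cultures is reasonable for detecting a substantial effect.

Stimulated and sham domes differ in more than transport, however. MDCK sheets migrate collectively in fields of a few volts per centimeter, well within four hours. The field thus acts on the surrounding monolayer that anchors and seals each dome. A dome could shrink because its rim moves, its junctions leak or its fluid escapes sideways beneath the sheet. Shams would not reproduce this, and cropped stacks would hide much of it.

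Wider imaging could expose those effects, but the geometry would remain. Across a dome 100 µm wide, 7.5 V/cm gives about 75 mV, enough to affect ion transport. Yet a field parallel to the dish points from apical to basal on the anode-facing flank and from basal to apical on the opposite flank. Each dome experiences both orientations at once, and its volume records their combined effect. Swapping the electrodes would simply mirror the experiment and give the same expected volume change. Even reproducible shrinkage could not show which electrode belongs on the apical side.

The protocol should not go ahead as written, since it risks producing a convincing effect that says nothing about electrode orientation. Instead, grow the monolayers on permeable supports, pass current across them in each polarity and measure net volume flow against zero-current controls. Include cell-free supports, which can generate electro-osmotic flow themselves, and monitor transepithelial resistance so that barrier damage is not mistaken for transport.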